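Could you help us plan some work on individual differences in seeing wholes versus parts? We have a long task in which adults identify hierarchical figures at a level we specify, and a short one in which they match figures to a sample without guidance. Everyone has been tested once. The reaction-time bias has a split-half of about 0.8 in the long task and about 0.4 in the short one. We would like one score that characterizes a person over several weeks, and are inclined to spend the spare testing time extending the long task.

Spend that time on a return visit, and make matching your leading candidate. The reason lies in this approximation:

retest r = stability × √(reliability₁ × reliability₂)

Each reliability is 2h/(1+h), with h being that session's split-half. Stability is the correlation across sessions that would remain without measurement error. Your data say nothing about it, yet it differs enough between tasks to overturn your ranking.

First, set expectations by task type. Directed bias has stability around 0.3-0.5, so even a very long version will retest around 0.3-0.4. For matching, provisionally expect 0.6-0.7. Your 0.4 corrects to 0.57, but so short a task gives too uncertain an estimate to regard as a maximum.

Second, build the matching block from roughly 32 free-choice and 32 single-match trials, interleaved. Code free choices as +1 for global and −1 for local, and take the mean. On correct single-match trials, take the local median reaction time minus the global median. Leave out free-choice speed and accuracy differences, as neither holds up well in a block this size.

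Third, screen the directed data. Accuracy under 0.6 in any combination of level and congruence may identify someone responding to the wrong level.

Fourth, repeat both tasks after the interval you care about. Resample participants with replacement to obtain intervals for split-half and retest correlations, and solve the equation for stability. Strong halves with weak retest suggest that temporary states drive the score. If retest reaches or passes a weak split-half, you probably have a trait measured too briefly, and that is the task to extend.

Finally, examine agreement among scores, which takes only one visit. Expect matching speed bias to track preference closely and directed bias hardly at all.

The directed task's instability is well supported. The matching reaction-time forecast rests on little evidence, and the reason for the contrast is unknown, so let your own retest decide.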